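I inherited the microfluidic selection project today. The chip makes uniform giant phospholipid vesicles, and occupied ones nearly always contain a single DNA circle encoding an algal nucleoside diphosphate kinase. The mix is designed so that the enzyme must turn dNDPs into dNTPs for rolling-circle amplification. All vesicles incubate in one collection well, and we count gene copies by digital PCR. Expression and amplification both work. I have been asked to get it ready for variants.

The chip keeps genes apart, but I also need their products kept apart. I cannot count on phosphate charges for that. If dNTPs wander through the well, useless variants will be copied too, and good expression tells me nothing about it.

I'll start by replacing 30 mol% of the lipid with cholesterol to pack the bilayer more tightly. That figure has limited support, from freeze-thawed liposomes, and my chip may incorporate cholesterol differently. I therefore need replicates with and without it.

Active and dead constructs must go through separate chip runs, so that double occupancy cannot explain anything. Then I'll fill three wells, one with each population and one with half of each, all with DNase outside. Construct-specific digital PCR gives amplification as final copies divided by initial copies. If the dead construct does better in the shared well, its neighbors are feeding it.

I'll pick the formulation with the largest active-over-dead advantage and adequate recovery. Should feeding persist, I'll try more outer solution and retest. A premixed-DNA check comes last, before any variants.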